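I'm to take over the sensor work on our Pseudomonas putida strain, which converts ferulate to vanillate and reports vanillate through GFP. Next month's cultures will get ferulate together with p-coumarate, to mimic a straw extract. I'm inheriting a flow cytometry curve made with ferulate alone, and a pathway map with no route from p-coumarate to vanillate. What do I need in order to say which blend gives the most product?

My curve describes cells given one compound, and my samples will get two. The map tempts me to ignore p-coumarate, but in a whole-cell sensor a co-substrate can change the response to a precursor without any known route to the product. A control with p-coumarate alone could stay dark and miss that entirely. I don't know whether this pair interacts, so I'll find out.

First I'll titrate each compound and pick a ferulate dose that leaves growth normal and the sensor unsaturated. Then I need replicate cultures with nothing, ferulate, p-coumarate and both. From their per-cell fluorescence I'll calculate:

E = (both − p-coumarate alone)/(ferulate alone − nothing).

If p-coumarate alone reads as background and E is 1 within my replicate scatter, I can keep the inherited curve at those doses. Otherwise, my first move is to try a new curve with p-coumarate in the standards.

A brighter blend needn't contain more vanillate, so I'll use GFP to narrow the field and let HPLC pick the winner.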